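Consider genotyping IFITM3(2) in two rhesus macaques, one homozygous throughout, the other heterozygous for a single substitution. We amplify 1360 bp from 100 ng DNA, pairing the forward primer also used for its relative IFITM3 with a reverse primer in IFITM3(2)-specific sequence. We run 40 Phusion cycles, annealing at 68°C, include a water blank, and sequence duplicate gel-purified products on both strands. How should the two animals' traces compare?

Let's first ask whether the shared forward primer could bring IFITM3 into our traces, making differences between the genes look like heterozygous sites. Exponential amplification needs both primers. Our 100 ng contains roughly 30,000 haploid genomes, so forward priming alone makes at most about a million IFITM3 strands over 40 cycles, with no fixed length. The intended band will contain roughly a hundred billion molecules. To produce visible second peaks, IFITM3 would need to reach around a tenth of that, requiring efficient reverse mispriming. That is unlikely with a gene-specific primer at 68°C, and gel purification removes most stray products.

Could polymerase errors imitate a variant? Phusion errors are rare and scattered across thousands of starting templates, so none should reach a visible share, particularly in both duplicates.

We should therefore see clean single peaks throughout the homozygote. The heterozygote should match, except for two overlapping peaks, each roughly half height, at the substituted position, with complementary bases on the opposite strand. The trace stays clean afterwards because a substitution does not shift the register. Since each read covers roughly 800 bases, a site near either end may need an internal primer for confirmation on both strands.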